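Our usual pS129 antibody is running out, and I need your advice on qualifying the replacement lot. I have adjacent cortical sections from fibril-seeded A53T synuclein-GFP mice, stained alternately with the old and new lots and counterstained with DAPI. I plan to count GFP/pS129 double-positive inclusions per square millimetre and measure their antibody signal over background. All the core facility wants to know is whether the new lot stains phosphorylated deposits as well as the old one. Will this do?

The standard approach is to count double-positive objects, and its weakness is that it misses the few inclusions without pS129. Since these often occur in pyknotic cells, it understates death when used to assess the fate of inclusion-bearing cells. That kind of work needs inclusions defined by GFP first, with astrocytes identified because they outlast neurons.

You are only comparing two lots on their detection of phosphorylated deposits. Inclusions without the epitope are not a target for either lot, and cell survival does not enter your result, so your plan is appropriate.

1. Agree with the facility beforehand on how close the lots must be.
2. Keep antibody concentration, incubation and microscope settings identical.
3. Choose matching cortical fields by anatomy in each pair of sections.
4. Count double-positive inclusions using fixed thresholds, and measure signal over background.
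5. Calculate the new-to-old ratio of both measurements for each mouse.

Accept the replacement if the ratios fall within the agreed range and it shows no extra off-target staining. Label the counts as pS129-positive inclusions.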